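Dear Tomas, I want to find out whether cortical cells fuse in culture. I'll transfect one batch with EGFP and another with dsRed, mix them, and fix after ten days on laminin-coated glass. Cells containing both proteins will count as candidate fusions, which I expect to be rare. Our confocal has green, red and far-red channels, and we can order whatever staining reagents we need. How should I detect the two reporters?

Your event is defined solely by two signals coinciding. In any such assay, a probe with some affinity for the wrong partner can manufacture the event, and when true events are rare, even occasional mistakes outnumber them. If you amplify dsRed with an antibody that also sees EGFP, ordinary unfused green cells will become your candidates. The dsRed batch would look normal, so you might even infer one-way transfer of protein.

Some rabbit anti-RFP antibodies behave in just this way, despite the two proteins being only distantly related. We don't know how widespread that is. Nor can you simply ignore red in green cells, as people sorting mixed populations can, because those cells are your result.

I'd start with native fluorescence, which avoids the problem but may miss dim cells. If you need amplification, grow unmixed EGFP-only and dsRed-only coverslips alongside, and give them the complete staining mixture. Detect anti-RFP with a far-red secondary, so that native dsRed remains separately visible in each candidate. Set the threshold from those controls, paying particular attention to the brightest green cells. Accept the antibody only if EGFP-only cells score negative while dsRed-only cells remain detectable, and otherwise try another before counting any fusions.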